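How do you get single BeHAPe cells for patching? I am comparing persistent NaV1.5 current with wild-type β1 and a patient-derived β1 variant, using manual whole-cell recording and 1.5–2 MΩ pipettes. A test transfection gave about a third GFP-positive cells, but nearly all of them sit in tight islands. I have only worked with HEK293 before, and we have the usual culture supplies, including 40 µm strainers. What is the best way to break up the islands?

The usual instinct is to add fresh medium and pipette harder until the clumps vanish. With this line, either can cover the cells in blebs, leaving you with single cells that won't seal. Wild-type β1 offers no protection.

What helps most is conditioned medium and very little shear. Allow more than a week: maintain a culture in IMDM with 10% serum for a week after it fills the flask, then collect the medium, filter it (0.22 µm) and keep it in the fridge.

Use Versene to harvest your cells the day before you patch. Do the wash and resuspension in conditioned medium, then send them directly through a 10 µm nylon mesh. Its openings are roughly cell-sized, so you need only a little gentle pipetting. Your 40 µm strainers would leave small clusters.

Divide the cells sparsely among multiple dishes of conditioned medium overnight. Once a dish goes into bath solution, finish within about 30 minutes.

This is qualitative experience from a single lab and only a partial fix, so check for smooth outlines before each attempt.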